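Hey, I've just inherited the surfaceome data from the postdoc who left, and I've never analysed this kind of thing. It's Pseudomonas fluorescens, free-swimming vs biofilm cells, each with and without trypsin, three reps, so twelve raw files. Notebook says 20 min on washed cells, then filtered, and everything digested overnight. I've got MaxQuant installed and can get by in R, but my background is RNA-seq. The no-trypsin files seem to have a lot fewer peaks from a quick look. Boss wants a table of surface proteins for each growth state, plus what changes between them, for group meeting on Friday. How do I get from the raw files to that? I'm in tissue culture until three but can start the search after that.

Search all twelve files together, compare trypsin with no trypsin within each state, then compare states. Sparser controls are expected and suggest little leakage.

At three, load your strain's UniProt proteome into MaxQuant and give each file its own experiment name. Use Trypsin/P, 1% FDR, variable methionine oxidation and fixed carbamidomethylation if the samples were alkylated. Enable iBAQ, leave match between runs off and let it run overnight.

In R, read proteinGroups.txt and remove reverse, contaminant and site-only entries. Require two unique peptides, turn zeros into NA, take log2 intensities and check a PCA. Unlike RNA-seq, don't normalise shaved samples and controls together, including by LFQ, because that erases a real difference.

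Use PSORTb, SignalP and UniProt annotations to classify proteins as surface-anchored, secreted or cytoplasmic, checking flagellar proteins by hand. For each state, use limma, paired by culture if appropriate, and keep proteins enriched at least twofold at 5% FDR. Also list those found in all three shaved samples and no controls, without imputing. Soluble exported proteins such as FlgM may pass either filter without being on the surface, because trypsin can change what is released or recovered, even with digested controls.

For changes, median-normalise just the six shaved samples and run limma on the combined candidates, listing proteins seen in only one state separately. Check ribosomal proteins and EF-Tu first, since extra lysis in biofilms can mimic surface changes.

For Friday, show protein, predicted location, enrichment in each state, biofilm fold change and adjusted p-value, and call them surface candidates. Flag cytoplasmic proteins, and list secreted ones separately as showing protease-dependent recovery.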